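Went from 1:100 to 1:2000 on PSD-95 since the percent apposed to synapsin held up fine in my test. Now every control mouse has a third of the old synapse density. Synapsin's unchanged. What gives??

You've most likely diluted PSD-95 too far. Percent apposed tells you whether the puncta you detect are synaptic, so it can hold steady while small, dim synapses drop below detection.

Go back to 1:100, and confirm by running it beside 1:2000 on neighboring ribbons with identical imaging. To save antibody, add 1:200 and 1:500, and pick the most dilute that keeps paired puncta per cubic micron at the plateau. Your original test images may already show this.

If 1:100 doesn't restore the count, check exposure and threshold, then try fresh primary and secondary.

Don't pool the two dilutions or apply a correction factor, because the loss is biased toward small synapses. Restain the 1:2000 samples, including any experimental mice.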